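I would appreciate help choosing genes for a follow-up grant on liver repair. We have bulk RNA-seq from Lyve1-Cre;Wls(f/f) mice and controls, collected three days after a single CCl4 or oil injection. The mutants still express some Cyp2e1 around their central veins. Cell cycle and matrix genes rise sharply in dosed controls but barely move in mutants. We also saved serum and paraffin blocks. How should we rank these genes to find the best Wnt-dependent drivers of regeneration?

Hold the ranking until you know that the mutants were injured. Prior endothelial Wls loss can prevent detectable CCl4 damage even where Cyp2e1 persists. Nearly any injury-induced gene would then appear Wnt-dependent.

Run ALT/AST on your serum, and score necrosis and F4/80 infiltrates against each genotype's oil group. Measure these directly, because other zonation mutants remain partly or fully susceptible. The Wls evidence is sparse, and day 3 could miss transient damage, so add a pilot with earlier bleeds.

If dosed mutants resemble oil-treated mutants, your data describe baseline zonation and susceptibility but cannot identify Wnt-dependent repair genes. For those, give CCl4 to Cdh5-CreERT2;Wls(f/f) and Cre-only mice, and only afterwards give three daily tamoxifen doses. Keep oil groups for both. Verify comparable day 2 ALT/AST, with supporting histology on days 3–5. Sequence around days 5, 7 and 15, staining for glutamine synthetase, Cyp2e1 and E-cadherin alongside. Then rank genes by the mutant's CCl4-versus-oil log fold change minus the control's.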